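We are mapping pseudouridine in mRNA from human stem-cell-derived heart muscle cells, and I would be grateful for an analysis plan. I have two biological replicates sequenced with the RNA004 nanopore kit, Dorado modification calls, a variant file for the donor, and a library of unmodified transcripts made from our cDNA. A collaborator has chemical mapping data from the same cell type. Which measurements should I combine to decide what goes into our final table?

Build the table on Dorado's calls, corrected for background. You may be tempted to add U-to-C mismatch as confirmation, since it revealed pseudouridine with the older RNA002 kit. With RNA004, a fully modified position may show only a few percent mismatch, so that requirement would throw away real sites. Give low mismatch no penalty, and leave C calls out of the modified count because they can come from variants or misplaced reads.

1. Remove the donor's variants. Require 20 or more valid reads, meaning reads that match the reference and are classified as modified or canonical.
2. Take the reference 9-mer centred on each candidate, because the pore model spans nine bases.
3. Run your unmodified library through the same model and thresholds. For each 9-mer, the fraction of valid reads called modified is its false-positive rate.
4. Compute adjusted occupancy = modified reads/valid reads − false-positive rate. Retain values of at least 20% and sort by them. For illustration, 18 of 50 reads with a 4% background gives 32%.
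5. Flag thin coverage, low-complexity sequence and positions within five bases of another putative modification. Set aside sites with abundant mismatch but little Dorado signal for separate testing.
6. Award high confidence only to passing sites that have independent support, such as your collaborator's map. Absence from that map does not prove a call false, since the methods can overlap poorly and it is unresolved which errs.

Next, use the control rate to find the binomial probability of passing by chance, and multiply by the positions screened. This estimates random false calls only. Compare your replicates too, remembering that systematic errors will repeat in both.

Other groups have had mixed results, and the synthetic evidence covers only a few fully modified contexts. Verify the sites you care about with matched modified and unmodified oligonucleotides, and recalibrate whenever the model changes.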